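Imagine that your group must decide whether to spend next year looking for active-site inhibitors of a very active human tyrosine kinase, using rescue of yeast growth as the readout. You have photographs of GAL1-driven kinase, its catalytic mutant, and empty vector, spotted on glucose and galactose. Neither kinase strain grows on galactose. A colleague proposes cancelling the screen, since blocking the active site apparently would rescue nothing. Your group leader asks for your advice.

Compare the two kinase strains on glucose before you cancel anything. Repressed GAL1 still makes a little protein, and with a potent enzyme, a little may suffice. Galactose makes so much that even a crippled kinase might stop growth. So a tie there cannot rule out catalysis.

If wild type struggles on glucose while the mutant is properly made and matches vector, you have support for developing the screen at low expression. Repeat with independent transformants at matched densities first. And assay the mutant's activity, because sheer protein excess could also explain its galactose failure.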